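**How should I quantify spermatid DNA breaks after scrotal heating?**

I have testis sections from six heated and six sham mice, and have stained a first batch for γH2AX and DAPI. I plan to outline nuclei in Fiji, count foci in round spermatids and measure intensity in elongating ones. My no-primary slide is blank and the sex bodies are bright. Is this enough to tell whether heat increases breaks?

**Best answer:** First find out whether any of that signal is acrosomal. Anti-γH2AX may cross-react with the acrosome, which hugs the nucleus, so altered staging or acrosome shape could create or hide a heat effect. Your blank lacks the antibody that would cross-react, and sex bodies only prove that it binds its intended target.

The evidence is slight, and some labs see no such signal in round spermatids, so let your own sections decide.

1. Add peanut agglutinin at about 5 µg/mL to your stain. Exclude bleed-through with well-separated dyes, sequential scanning and single-stain slides.
2. Take confocal stacks at roughly 0.3 µm intervals. Read single planes and orthogonal views, since projections merge acrosome with chromatin.
3. Examine every stage in normal testis for γH2AX tracing the acrosomal granule, cap or ridge. Watch especially for spots at stage VIII and staining along heads at X–XI. This check determines whether you mask at all.
4. At stages with overlap, dilate the acrosome mask by your measured blur, which is larger axially, and subtract it from the DAPI mask. Otherwise, score the entire nucleus.
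5. Count a round spermatid as positive only for a focus inside that region. Start at twice nucleoplasmic background across two planes, calibrating on untreated and irradiated tissue. Log inseparable signals as unscorable.
6. For elongating cells, take mean background-subtracted intensity in that region. Match steps between groups, because remodeling generates real γH2AX around steps 9–12.
7. These settings need local validation, so if you masked, compare each mouse's results unmasked, masked and with a wider margin. Report excluded volume and unscorable cells by group. An effect that masking erases may be acrosomal.
8. Masked or not, confirm any remaining difference with an independent γH2AX antibody plus TUNEL or comet. If you can get H2AX-null tissue, any staining there is nonspecific.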